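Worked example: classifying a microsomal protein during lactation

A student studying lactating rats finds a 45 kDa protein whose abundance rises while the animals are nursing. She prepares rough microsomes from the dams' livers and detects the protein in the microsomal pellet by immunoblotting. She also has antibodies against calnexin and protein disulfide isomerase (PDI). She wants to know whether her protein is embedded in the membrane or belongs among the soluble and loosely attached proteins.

The usual first choice is alkaline carbonate extraction, and here it is the right one. Carbonate can mislead in the casein-filled organelles of lactating mammary gland, where some luminal protein survives extraction and floats with the membranes. Such samples need saponin in a neutral buffer that dissociates casein micelles. These microsomes come from liver, which does not fill its secretory pathway with casein, so the student proceeds normally.

1. Prepare fresh 100 mM sodium carbonate, check that its pH is a little above 11, and chill it. Keep samples cold and include protease inhibitors.
2. Set aside some microsomes as the input. Dilute 100 µg of microsomal protein at least twentyfold into the carbonate. Dilute an equal portion into neutral isotonic buffer as an intact control.
3. Leave both tubes on ice for 30 minutes. The high pH opens the vesicles into sheets, releasing their contents and most peripheral proteins.
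4. Centrifuge at 110,000 g or more for one hour at 4°C, and save the supernatants.
5. Rinse each pellet gently with its own cold buffer and dissolve it in SDS sample buffer.
6. Precipitate the supernatants with 10% trichloroacetic acid, wash with cold acetone, and dissolve them in the same volume as the pellets.
7. Blot equal proportions of input, supernatant and pellet for the new protein, calnexin and PDI.

Read the controls first. Both markers should sediment in the intact sample. After carbonate, calnexin should remain in the pellet and PDI should appear in the supernatant. The two fractions together should roughly account for the input.

If the new protein stays with calnexin, it behaves as an integral membrane protein, although resistance to carbonate does not prove that it spans the bilayer. If it leaves with PDI, it is probably luminal or peripheral. Protease protection of intact microsomes can then show on which side of the membrane it lies.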